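The method I've been reading about makes hydrogen using light and aggregates of a charged dye. Its electron donor, ascorbate, is so concentrated that I'd have expected it to promote aggregation. It can dissolve the aggregates instead, probably by replacing their counterions. So a bulk additive may defeat its reputation through some second action.

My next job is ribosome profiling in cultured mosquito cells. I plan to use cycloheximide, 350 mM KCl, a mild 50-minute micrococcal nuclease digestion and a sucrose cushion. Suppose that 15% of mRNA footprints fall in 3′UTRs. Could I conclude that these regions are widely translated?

I also have an abundant additive whose second action could be large. KCl is my ascorbate: I think of it as removing idle complexes, but it bathes the nuclease too. In human cells, 3′UTR footprints can endure high salt and dwindle with heavier digestion. Their share can be higher at 350 than at 100 mM, probably because cutting slows. My 15% might reflect sparing, and wouldn't demonstrate translation.

Other labs' findings are mixed, and for mosquitoes this is only my suspicion. I'll count salt among the digestion variables, divide one lysate between 100 and 350 mM, and titrate the enzyme in each. If I'm right, the share should drop with lower salt or more nuclease.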